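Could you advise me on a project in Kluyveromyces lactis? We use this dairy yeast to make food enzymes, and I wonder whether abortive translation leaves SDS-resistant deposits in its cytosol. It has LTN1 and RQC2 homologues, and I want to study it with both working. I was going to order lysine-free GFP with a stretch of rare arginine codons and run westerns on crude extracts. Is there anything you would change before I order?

I would change the construct, because yours could give a misleading negative. In Saccharomyces cerevisiae, removing lysines permits Rqc2 to add alanine-threonine (CAT) tails despite Ltn1, yet lysine-free GFP accumulates poorly. Stalled at rare arginine codons, it shows no aggregates in crude extracts. You need a carrier that stays abundant.

1. Order HA-tagged Protein A ZZ with every lysine replaced by arginine, using your host's preferred codons. Append a hammerhead ribozyme and in-frame GFP without an intervening stop. Keep this pairing, which gives conspicuous aggregates in S. cerevisiae.
2. Make a lysine-containing counterpart, plus versions of both with a stop before the ribozyme. Blot those two stop controls first. A much weaker lysine-free band means the carrier may not suit your host.
3. Clear extracts at about 1,000 g for five minutes, boil in SDS and transfer the whole gel, stack included.
4. Look for aggregates far above the short smear of tailed chains. A sharp full-length fusion band merely reflects uncleaved RNA.

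I cannot vouch for this in K. lactis, so include S. cerevisiae as a positive control and check that both smears require RQC2.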